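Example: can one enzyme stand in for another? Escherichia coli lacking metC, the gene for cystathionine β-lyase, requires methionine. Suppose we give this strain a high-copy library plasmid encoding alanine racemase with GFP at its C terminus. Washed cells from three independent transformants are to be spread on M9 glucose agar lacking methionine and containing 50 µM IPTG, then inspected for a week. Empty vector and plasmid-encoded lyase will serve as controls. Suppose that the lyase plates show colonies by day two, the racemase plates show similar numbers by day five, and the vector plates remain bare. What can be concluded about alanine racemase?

The obvious reading is that abundant alanine racemase can replace the missing lyase, though less effectively. This is chemically reasonable, since both enzymes use pyridoxal phosphate and begin by removing an amino acid's α-proton.

Late colonies could instead be chromosomal suppressor mutants, or cells living on carried-over methionine. Suppressors, however, would arise in a tiny fraction of the cells plated, whereas here the counts match those of the lyase control across three independent transformants. Both suppressors and carry-over would also give growth on the vector plates, which stay bare for a week. The GFP tag offers no plausible chemistry for making methionine.

The straightforward reading therefore holds: overexpressed alanine racemase relieves the methionine requirement of cells lacking metC. The likeliest explanation is a weak side activity that cleaves cystathionine to homocysteine, which an assay of the purified protein would establish directly. The three-day delay fits a slower supply of methionine, although it does not measure relative catalytic efficiency. At high copy number, the racemase stands in well enough to support growth.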